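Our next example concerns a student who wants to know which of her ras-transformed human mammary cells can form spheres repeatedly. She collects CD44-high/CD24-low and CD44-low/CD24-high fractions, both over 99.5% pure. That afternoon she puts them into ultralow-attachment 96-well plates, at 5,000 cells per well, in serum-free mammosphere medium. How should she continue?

What this medium does depends on whether cells attach. On adherent plastic, stem-like cells make epithelial CD24-high descendants within two weeks and non-stem cells die, so expanding both calls for supplemented medium with 10% serum.

But look at her plates. Her cells stay suspended, and sphere formation is the very thing she is measuring. She should carry on, wait seven days, dissociate and reseed. Expect new spheres from the stem-like fraction and only tiny clumps from the other. Labs report differing outcomes, so confirm the pattern with another sort when you try this.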